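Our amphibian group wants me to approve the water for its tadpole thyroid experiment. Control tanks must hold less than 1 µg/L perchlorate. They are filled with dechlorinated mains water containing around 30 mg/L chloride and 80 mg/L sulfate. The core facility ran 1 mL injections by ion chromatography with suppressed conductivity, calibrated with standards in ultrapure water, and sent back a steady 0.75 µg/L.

That 0.75 could really exceed 1. Perchlorate sits on the tail of the common anions, and at this level big injections can read a third to a half below clean standards. More volume or less perchlorate makes it worse, and steady replicates won't show it. Not every lab finds this, so I'll spike comparable perchlorate-free water at 1 µg/L and inject 1 mL. Its response over an equal ultrapure standard's gives recovery, and I'll divide 0.75 by that. Below 75% recovery, the tanks probably fail. Approval waits for mass spectrometry or matrix-matched calibration.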